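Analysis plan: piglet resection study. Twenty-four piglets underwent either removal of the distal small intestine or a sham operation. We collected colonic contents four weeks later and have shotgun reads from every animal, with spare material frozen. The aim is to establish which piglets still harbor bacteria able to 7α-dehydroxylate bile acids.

Counting how many bai genes each piglet has is tempting, but baiA, baiB, baiCD, baiF and baiH can all appear where secondary bile acids are nearly absent, probably through related enzymes. We will therefore score animals on baiE. Finding baiG or baiI adds support, although producers can lack either. Because narrow references miss carriers, ours will span Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Thresholds will stay strict, since relaxing them admits baiE-like genes outside complete operons. This rule rests on limited human evidence, so we will check it against bile acids in the frozen material.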